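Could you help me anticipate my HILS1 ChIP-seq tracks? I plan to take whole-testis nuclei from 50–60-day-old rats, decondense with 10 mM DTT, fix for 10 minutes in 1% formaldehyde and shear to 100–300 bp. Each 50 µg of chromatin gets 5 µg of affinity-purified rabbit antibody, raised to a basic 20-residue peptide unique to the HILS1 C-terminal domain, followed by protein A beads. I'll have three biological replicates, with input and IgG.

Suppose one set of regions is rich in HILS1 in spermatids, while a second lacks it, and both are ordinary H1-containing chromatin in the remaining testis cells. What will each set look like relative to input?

The input samples DNA from all testis cell types, whereas specific immunoprecipitation draws on HILS1-bearing spermatids. Other cells therefore add background to both sets of regions. They would erase the contrast only if HILS1-bearing chromatin were very scarce or poorly released. By 50–60 days, rat testes contain plentiful elongating and condensing spermatids, and DTT helps make their chromatin accessible, so dilution should only reduce the enrichment.

Cross-reaction with other linker histones deserves consideration because their tails are also basic. If strong, it would recover the second set from the remaining cells and make it appear HILS1-bound. However, recovery through ordinary H1 would have to approach recovery through HILS1 to flatten the difference. Similar charge alone seldom produces that with an affinity-purified antibody against a unique peptide. IgG cannot test this, although a blot of liver histones would provide a simple check.

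HILS1 could also move between sites during decondensation, which precedes fixation. Losing the pattern would require extensive release and rebinding. DTT reduces disulfide bonds without directly disrupting the electrostatic binding of linker histones, so, without high salt or heparin, some local blurring is more plausible than wholesale redistribution.

The HILS1-rich set should therefore show reproducible enrichment over input and IgG, probably as broad, moderate domains. The HILS1-free set should remain at background, near input or somewhat below it after library-size normalisation, giving a log2 ratio around zero or negative. Its ordinary H1 in other cells should not generate peaks.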